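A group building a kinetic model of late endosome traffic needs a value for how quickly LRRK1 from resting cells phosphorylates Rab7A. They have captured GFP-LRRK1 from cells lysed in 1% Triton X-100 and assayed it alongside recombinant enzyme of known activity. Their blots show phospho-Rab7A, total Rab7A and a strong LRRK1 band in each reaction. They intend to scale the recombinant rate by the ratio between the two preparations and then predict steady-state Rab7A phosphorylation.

First remake the immunoprecipitates using 0.3% CHAPS or 1% digitonin, and exclude Triton from the washes. The reason follows from how the signal arises.

While the reaction is linear, the phosphorylated fraction of substrate is proportional to E × a × f × t. Here E is the amount of kinase, a is its activity per molecule before lysis, f is the fraction of that activity surviving isolation, and t is time. At a fixed time, (phospho-Rab7A / total Rab7A) / LRRK1 signal therefore measures a × f.

Normalization removes E but leaves f. Triton lowers f while leaving E about the same, so the strong band offers no reassurance. The recombinant standard never went through this lysis, so the loss does not cancel in the ratio, and the model inherits too slow a rate. The milder detergents preserve more activity. Supporting data are sparse, so assay matched Triton samples to gauge the difference, and scale the rate using the new preparations.

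Cellular Rab7A bands carry a separate factor, extraction yield, which the milder detergents roughly halve. Test the model's predictions on lysates made consistently in Triton.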